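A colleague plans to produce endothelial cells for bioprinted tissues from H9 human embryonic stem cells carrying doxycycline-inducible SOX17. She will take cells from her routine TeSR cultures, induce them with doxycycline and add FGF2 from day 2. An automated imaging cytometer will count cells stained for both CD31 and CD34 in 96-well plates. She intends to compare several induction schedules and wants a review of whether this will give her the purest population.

Every well in this screen shares a handicap that the schedule comparison cannot reveal. H9 cells maintained in TeSR respond less completely to SOX17 and FGF2 than those maintained in E8, which become roughly 90% CD31+CD34+. The difference lies in the cells, so it matters for imaging just as it does for flow cytometry. She can keep her stains and plate layout. She should move the stock into E8 for several passages, with three as a sensible first try, and seed the screen from that culture.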